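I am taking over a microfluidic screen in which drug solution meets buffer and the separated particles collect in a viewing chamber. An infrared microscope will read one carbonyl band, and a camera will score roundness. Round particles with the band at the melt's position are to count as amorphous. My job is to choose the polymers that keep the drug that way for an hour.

This scoring could pass crystals. Round particles can contain them, and in Raman spectra a crystal form in dried (S)-ibuprofen precipitate shares the melt's marker. I see no reason to assume that one infrared band is safer. I need the whole accessible spectrum against the melt, plus the same wet particles rotated between crossed polarizers, both at the start and at one hour. Anything birefringent or showing unexpected peaks goes for diffraction. I will shortlist only polymers whose particles pass both checks at both times.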